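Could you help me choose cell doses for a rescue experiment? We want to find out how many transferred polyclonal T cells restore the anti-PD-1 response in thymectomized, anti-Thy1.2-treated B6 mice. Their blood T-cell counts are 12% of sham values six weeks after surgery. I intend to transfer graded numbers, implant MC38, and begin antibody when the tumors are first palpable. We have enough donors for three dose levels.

First establish a defect to rescue, because barely palpable MC38 can respond even in depleted recipients. Compare anti-PD-1 with isotype in sham and depleted mice across starting sizes, including 100–200 mm³, where responses vary between laboratories. Keep any size that separates them.

If advanced tumors resist even in shams, give all arms 12 Gy locally plus intraperitoneal cisplatin at 4 mg/kg at 100–150 mm³, starting antibody two days later. Shams should then benefit while depleted mice do not. Support for this is thin, so verify that gap before titrating donor cells.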